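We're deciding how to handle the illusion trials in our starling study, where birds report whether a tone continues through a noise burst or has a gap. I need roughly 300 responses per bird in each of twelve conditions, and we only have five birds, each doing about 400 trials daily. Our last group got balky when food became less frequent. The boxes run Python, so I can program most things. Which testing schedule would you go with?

I'd run the illusion trials as randomly interleaved probes on 20% of trials, rewarding either response. Eighty probes daily gives you 3,600 per bird in 45 testing days. Unrewarded probes would cut their food rate, while rewarding the physically correct answer would teach them to report against the illusion.

1. Train to about 85 to 90% correct on unambiguous continuous and gapped tones. Include noise bursts in both, with levels or timing that leave the answer audible, so noise alone predicts neither the answer nor free food.
2. Keep feeding every correct ordinary trial. Pay probes at the rate each bird normally earns, regardless of choice, with no timeouts or correction trials.
3. Start each day with about 20 warm-up trials, then run shuffled blocks of 48 ordinary trials plus one probe per condition.
4. Set an exclusion rule beforehand, such as ordinary accuracy below 80%, and allow 55 to 60 days to cover losses.

Plot each bird's probe choices and latencies weekly. If choices drift toward one key across conditions while ordinary accuracy holds, the bird may have learned to spot probes. Give it a few baseline days, make the ordinary sounds more like the probes, and resume at 10%, which doubles its remaining time. If the drift is toward "gap", first check whether errors on ordinary noise trials were mostly missed gaps, and if so make those gaps clearer. One-sided errors can teach a bird to offset the illusion even when probes pay either way. If birds fill up early, shrink the portions and keep the frequency.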